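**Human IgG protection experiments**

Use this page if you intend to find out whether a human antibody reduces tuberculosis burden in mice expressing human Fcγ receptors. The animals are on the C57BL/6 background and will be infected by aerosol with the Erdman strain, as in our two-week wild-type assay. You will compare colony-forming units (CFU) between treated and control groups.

Schedule necropsy for about day 21, unless counts from our own humanized colony justify day 14.

1. Fix that date before allocating animals. Despite the shared background, untreated humanized mice trail wild-type mice in lung CFU at two weeks and close the gap by four. Borrowing the wild-type date can shrink the range in which protection is visible.
2. Assign humanized mice to both test and control groups, so that they share a baseline.
3. Inject 50 μg of antibody intraperitoneally the day before infection and again on day 10. This regimen lets a protective IgG show its effect at three weeks.
4. Aim for about 18 CFU per mouse, since protection at heavier inocula cannot be assumed.
5. Make lung CFU the primary outcome. Spleens may yield no colonies this early, and can show no significant benefit even when lungs do.
6. If you need day 14, first expose seven or eight untreated mice of each strain together at your intended inoculum and plate lungs that day. Accept it if the humanized counts are high and uniform enough to expose your expected reduction. Otherwise, keep day 21.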